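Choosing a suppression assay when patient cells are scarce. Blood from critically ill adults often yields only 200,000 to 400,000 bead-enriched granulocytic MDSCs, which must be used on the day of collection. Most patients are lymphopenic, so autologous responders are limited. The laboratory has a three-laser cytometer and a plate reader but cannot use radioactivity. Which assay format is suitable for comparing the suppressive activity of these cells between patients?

A miniaturised dye-dilution proliferation assay, using cryopreserved T cells from one healthy donor, is the best fit. A fixed responder avoids the lymphopenia problem and keeps differences in patients' own T cells out of the comparison. Bank enough single-use aliquots of purified T cells for the whole study, and thaw one when a sample is announced so it can rest during the isolation.

Label the responders with 2.5 to 5 µM CellTrace Violet and plate 25,000 per well in 200 µL in a round-bottom 96-well plate. Stimulate with plate-bound anti-CD3 and soluble anti-CD28, starting near 1 µg/mL each and titrating beforehand to clear but submaximal proliferation. Avoid activation beads, because granulocytes can interfere with them and produce artefactual suppression.

Add MDSCs at MDSC to T cell ratios of 1:1, 1:2 and 1:4. Triplicates use about 131,000 cells, leaving enough to check purity and viability even at your lowest yield. If you select on CD66b, plot it against CD14 in that check, since in sepsis the beads can also capture CD66b-low CD14-positive monocytic cells, which may suppress too. If their share is appreciable in pilot preps, deplete CD14-positive cells first throughout, or attribute suppression to the mixture.

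Include unstimulated and stimulated T cells alone in every run, plus healthy donor neutrophils when available to control for simply adding granulocytes. Keep the medium and serum lot constant, since arginine availability affects suppression.

After three to four days, stain for CD3, CD4, CD8, CD66b and viability. Calculate percentage suppression from the division index relative to that run's stimulated control, and compare patients at one prespecified ratio, using the others to confirm a dose response. Counting beads help distinguish T cell loss from arrested division. Keep the time from draw to plating consistent too, as granulocyte activity changes within hours.

If yields fall below about 150,000, use duplicates or validate a 384-well version with 10,000 responders. If cytometer access is unreliable, an interferon gamma ELISA on the supernatants is a good alternative, and they are worth freezing regardless. ATP and tetrazolium assays are poor substitutes because both cell types contribute signal. Reserve autologous responders for confirmation in the few patients with enough lymphocytes.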